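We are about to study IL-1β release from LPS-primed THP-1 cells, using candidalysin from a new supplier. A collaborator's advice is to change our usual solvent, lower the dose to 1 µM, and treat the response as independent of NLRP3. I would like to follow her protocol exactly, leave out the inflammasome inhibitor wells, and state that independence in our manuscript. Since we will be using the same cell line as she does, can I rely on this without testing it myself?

No. Adopt the change of solvent, assuming that she means DMSO, but test the mechanism yourself. Results differ between laboratories, and the pattern she describes is known for one supplier's peptide.

With that material, water leaves micrometre-sized particles, and you need around ten times more peptide for the same damage to THP-1 cells. The IL-1β released by 10 µM of this suspension depends on NLRP3. Peptide first dissolved in DMSO shows no visible particles, and at 1 µM it releases more IL-1β, with no need for NLRP3. That doesn't prove the water response is an artefact, since aggregates could be delivering concentrated toxin that really does activate the sensor.

Here is what to do with your new lot.

1. Take dry powder directly to 1 mM with neat DMSO, at 302 µL for each milligram. Reconstitute a separate portion in water.
2. View 10 µM dilutions of both, and a vehicle blank, at 200×.
3. Where you find particles, spin 100 µL of the stock at 100 × g for five minutes. Test the upper 80 µL as it is and the remaining 20 µL after fivefold dilution. Activity concentrated below points to insoluble material.
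4. Pretreat primed cells for one hour with 2 µM MCC950 or vehicle.
5. Add either preparation at 0.1, 1 and 10 µM in serum-free medium, bringing all wells to 1% DMSO. Include nigericin wells, because a lack of inhibition means little unless MCC950 blocks this control.
6. Collect supernatants at three hours for IL-1β and LDH. Don't be surprised if the highest DMSO-prepared dose gives less cytokine than 1 µM, possibly through cytotoxicity.

If MCC950 blocks nigericin but spares your particle-free response, report NLRP3 independence for that dose, lot and cell line. If it reduces both, report NLRP3 involvement. Keep the inhibitor wells and write the sentence once you have read them.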